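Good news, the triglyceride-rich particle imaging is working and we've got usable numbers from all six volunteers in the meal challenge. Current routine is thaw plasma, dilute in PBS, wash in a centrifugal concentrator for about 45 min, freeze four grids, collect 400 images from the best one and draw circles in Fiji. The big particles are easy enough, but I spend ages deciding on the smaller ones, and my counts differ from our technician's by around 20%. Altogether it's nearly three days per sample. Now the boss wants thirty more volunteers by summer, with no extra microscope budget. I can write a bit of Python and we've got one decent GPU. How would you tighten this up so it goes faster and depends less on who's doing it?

I'd automate the measuring first, then cut the number of images. Fine-tune Cellpose on your GPU, starting with 30 to 50 image crops covering all six volunteers, fasting and fed. Your Fiji circles can become training masks, provided every particle above your size cutoff in each crop is outlined. Bin the images until the smallest particles of interest are about 10 to 15 pixels across, and export diameters with Python. A Hough circle detector needs no training, but only suits clean, well-separated particles.

Before training, spend an hour with your technician comparing the same ten images. Agree rules for overlaps, edges and a minimum diameter. I'd start at 30 nm and stop deliberating over anything smaller. Even after washing, a concentrator retains immunoglobulins, fibrinogen and some albumin, whose grainy background can obscure LDL-sized particles while VLDL stays visible. That may explain much of your 20%, so see whether the gap closes above the cutoff. Report sizes as applying to that range only. If LDL or small remnants matter, they need a separate isolation or NMR.

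Hold back two volunteers to test the model against your agreed counts, checking each size class. Then lock the settings, rerun the original six and inspect about 5% of overlays blind.

Next, resample your existing data at 25, 50, 100 and 200 images to see when the result stabilises. Around 500 to 1,000 particles is usually ample for a median, though rare chylomicrons need more and are quicker to count at lower magnification. Collect automatically across at least five squares, ideally on two grids, using a fixed ice thickness range, since thin ice excludes big particles. Accept grainy grids if the VLDL is discernible. With shorter runs, you can load several samples per session.

Keep the prep chemistry as it is for comparability, but wash four to six samples in parallel, with fixed volumes and a single thaw, since freezing can alter the large particles. Process each volunteer's time points together, and include a pooled plasma aliquot periodically to catch drift.

Particles per image is a poor measure of concentration, so pair your sizes with plasma triglyceride and apoB-48. If time is still short, run those assays on everyone and image only the fasting and peak samples.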